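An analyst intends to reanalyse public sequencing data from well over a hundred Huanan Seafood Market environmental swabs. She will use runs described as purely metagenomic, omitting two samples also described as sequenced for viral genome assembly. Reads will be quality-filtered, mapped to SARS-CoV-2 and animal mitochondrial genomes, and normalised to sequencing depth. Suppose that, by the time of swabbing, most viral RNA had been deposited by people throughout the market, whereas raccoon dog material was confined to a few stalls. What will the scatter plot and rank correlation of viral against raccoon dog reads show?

The two omitted samples stand out, since they might be rich in both virus and raccoon dog material. However, sequencing for genome assembly can involve viral enrichment, making read counts incomparable, and two points among well over a hundred would shift a rank correlation only slightly. Their exclusion will not change the picture.

Most swabs will lie along the viral axis or at the origin, with essentially no raccoon dog reads. The few rich in raccoon dog material will generally contain little or no virus. The rank correlation should be near zero or weakly negative. With human shedding dominating, this pattern would arise whether or not raccoon dogs had been infected earlier.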